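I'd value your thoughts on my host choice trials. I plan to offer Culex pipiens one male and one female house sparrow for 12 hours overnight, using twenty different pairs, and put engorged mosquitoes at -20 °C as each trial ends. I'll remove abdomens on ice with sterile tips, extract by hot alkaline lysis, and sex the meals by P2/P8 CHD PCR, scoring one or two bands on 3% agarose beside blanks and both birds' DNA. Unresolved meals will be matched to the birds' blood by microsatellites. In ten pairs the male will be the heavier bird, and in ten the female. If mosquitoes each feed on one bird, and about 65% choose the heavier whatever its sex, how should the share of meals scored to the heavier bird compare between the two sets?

If your trials gave a wrong answer despite clean blanks and correct reference bands, I would look first at allele dropout in the meals. Good DNA from the birds cannot show how a partly digested meal amplifies. A female meal that lost its W band would look like a valid male result and never reach your microsatellite check.

That error would push your two sets apart. If a tenth of female meals were miscalled, the heavier bird would score 68.5% when male and 58.5% when female. The gap equals the miscall rate, so you would need something approaching that tenth to suggest a convincing sex effect.

Such a rate is unlikely here. Dropout mainly affects reactions with very few intact templates, whereas sparrow red cells are nucleated and even a microlitre of blood holds millions of genomes. Your meals will be at most 12 hours old when frozen, and serious losses to digestion generally take a day or more. Alkaline lysis is adequate for products of roughly 300–400 bases, and the occasional poor extract is more likely to fail visibly and go to microsatellites. Merged Z and W bands could also mimic a male, but 3% agarose normally separates them in this species, and your female reference checks that directly.

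With each mosquito feeding on one bird, you should see about 65% of meals scored to the heavier bird in both sets, differing only by sampling variation. That means about 65% single-band meals when the male is heavier and about 65% two-band meals when the female is.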